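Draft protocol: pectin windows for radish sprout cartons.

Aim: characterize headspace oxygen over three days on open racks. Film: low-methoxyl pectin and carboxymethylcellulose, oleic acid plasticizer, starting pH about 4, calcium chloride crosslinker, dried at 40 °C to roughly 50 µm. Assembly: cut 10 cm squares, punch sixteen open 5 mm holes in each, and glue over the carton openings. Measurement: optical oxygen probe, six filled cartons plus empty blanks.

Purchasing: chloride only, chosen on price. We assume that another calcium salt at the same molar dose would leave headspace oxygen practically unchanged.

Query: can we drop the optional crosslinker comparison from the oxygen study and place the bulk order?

The usual expectation is that the counterion matters little once the calcium dose is fixed. For that to fail, the anion would have to change the film, and it could. Lactate or acetate can raise the pH of a mixture near pH 4, ionizing more carboxyl groups and altering crosslinking, while chloride is hygroscopic and may encourage swelling over damp sprouts. A poorly soluble salt would also supply less free calcium. The oxygen permeability of intact films could therefore differ appreciably, though results on this are mixed across labs.

What matters here, however, is how much oxygen passes through the film at all. Sixteen 5 mm holes provide about 3 square centimeters of open area. For a hole in a thin sheet, diffusive conductance is roughly the diameter multiplied by the diffusion coefficient, which is about 0.2 square centimeters per second for oxygen in air. That gives 0.1 mL per second per hole, or several liters per hour for the window, before counting drafts. Transport through a 50 µm polysaccharide film, even a humid one, should be orders of magnitude smaller. If the sprouts consumed an illustrative 20 mL of oxygen per hour, the headspace would sit only about 0.4 percentage points below ambient, whichever salt was used.

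The salt could still matter if it caused the holes to close or the window to tear. Swelling or condensation can block microperforations, but is very unlikely to seal sixteen openings this wide, and open racks leave them exposed. A tear would only add ventilation to a carton already close to room air. An effect on sprout respiration is also remote, since the salt is held in the window.

The assumption is very likely sound for this perforated design. The crosslinker comparison can be dropped from the oxygen study and the bulk calcium chloride order placed.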